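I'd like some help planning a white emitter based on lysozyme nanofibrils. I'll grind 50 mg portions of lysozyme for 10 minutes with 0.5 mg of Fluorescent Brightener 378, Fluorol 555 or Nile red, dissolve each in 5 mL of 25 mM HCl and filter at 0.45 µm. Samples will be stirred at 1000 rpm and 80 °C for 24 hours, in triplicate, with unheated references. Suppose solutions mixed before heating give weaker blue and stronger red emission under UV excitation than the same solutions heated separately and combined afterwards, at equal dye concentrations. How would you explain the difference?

The most likely explanation is Förster energy transfer between dyes incorporated into the same fibrils. Mixing before heating places them within a few nanometres, so the brightener passes energy to Nile red, directly or through Fluorol 555, weakening blue and strengthening red. Heating separately leaves these poorly soluble dyes in different fibrils, mostly too far apart. At equal concentrations, direct excitation and reabsorption should be similar in both.

Grinding is unlikely to prevent fibril formation: the dye is only 1% by mass, and hot acid unfolds and cleaves lysozyme anyway as part of assembly. Both preparations also share the same ground material. For white emission, mix before heating and tune the dye ratios.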